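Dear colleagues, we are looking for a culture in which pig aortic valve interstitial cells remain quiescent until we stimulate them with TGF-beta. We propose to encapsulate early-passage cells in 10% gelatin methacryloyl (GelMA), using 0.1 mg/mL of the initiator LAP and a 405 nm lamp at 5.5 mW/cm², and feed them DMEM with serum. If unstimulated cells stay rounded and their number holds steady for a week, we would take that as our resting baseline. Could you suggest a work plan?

Accepting that baseline at face value could mean labeling injured cells as resting. In pancreatic stellate cells from humans and mice, gel-setting doses of LAP plus 405 nm light cause growth arrest and widespread death, leaving just such round cells. Prior treatment with the antioxidant N-acetylcysteine (NAC) improves their survival at one week, though some still die. Neither the harm nor the protection is established for valve cells, so begin with a side-by-side pilot.

1. Dissolve NAC in water, adjust to pH 7 with sodium hydroxide, and make up to 163 mg/mL (1 M).
2. Take two matched flasks. Give one medium containing 5 mM NAC, a 1:200 dilution, and the other plain medium. Incubate for two hours at 37 °C.
3. Wash each three times in phosphate-buffered saline, then lift and pellet the cells.
4. Suspend each batch at one million cells/mL in complete medium with your GelMA and LAP.
5. Cure immediately for 120 seconds (660 mJ/cm²) and culture in your usual medium.
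6. On days 1 and 7, stain for living and dead cells, count them and score their shape. Viability alone would miss cells that survive but cannot grow.

If both batches look poor, set up four cultures without gel: unexposed, illuminated only, LAP only, and LAP with illumination. Harm confined to the last culture implicates the curing exposure. In that case, try washing soon after curing, a milder cure or a gel that sets without light, and repeat the pilot. Normal survival and growth in all four direct you to the gel or the handling.

If the pretreated cells survive, grow or spread better, make NAC part of your protocol and confirm that they still respond to TGF-beta. If both batches are equally healthy, leave it out and start your stimulation experiments.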